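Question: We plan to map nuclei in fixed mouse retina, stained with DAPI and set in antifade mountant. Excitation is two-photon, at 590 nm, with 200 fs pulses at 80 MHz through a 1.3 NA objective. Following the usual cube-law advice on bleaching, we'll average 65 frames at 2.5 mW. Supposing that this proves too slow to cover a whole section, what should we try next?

Best answer: Ask where the rule limiting your speed came from. A formula fitted to some materials carries their behaviour with it, and makes a new material look like them. CT software built to measure iodine does this to calcium: it corrects for body size as though calcium responded as strongly as iodine, and so overcorrects.

Your bleaching rule comes from other dyes. It says that tripling power brings 27 times faster fading and three times the bleaching per finished image. Believe that, and you may sacrifice coverage needlessly.

Try more power. Under your conditions, DAPI's bleaching exponent lies above 1 but no higher than 2, for reasons unknown, and its signal exponent is about 1.7. At 7.5 mW, fading should be 3–9 times faster, but ten or so frames should replace your 65. The calculated bleaching per image is then 0.5–1.4 times the original.

The evidence is thin, and saturation begins near 7 mW, so test fresh fields at 2.5, 5 and 7.5 mW. Divide the fading rate per frame by the signal per frame, take the fastest setting whose cost you can accept, and inspect a finished image at matched counts.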